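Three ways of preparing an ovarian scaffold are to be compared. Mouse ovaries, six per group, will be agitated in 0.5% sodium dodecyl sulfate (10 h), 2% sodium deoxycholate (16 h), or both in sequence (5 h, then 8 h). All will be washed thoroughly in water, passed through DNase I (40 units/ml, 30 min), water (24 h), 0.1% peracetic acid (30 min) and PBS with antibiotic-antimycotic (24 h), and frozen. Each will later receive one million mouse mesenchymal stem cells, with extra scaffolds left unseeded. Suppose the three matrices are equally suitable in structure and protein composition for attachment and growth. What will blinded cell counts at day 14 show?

If the matrices are equally hospitable, a difference in counts would have to come from something that the processing leaves behind. The obvious candidate is detergent, particularly SDS, which binds protein and can kill cells. To separate your groups, enough would have to survive washing and then leach out at toxic concentrations, roughly tens of micrograms per millilitre for SDS.

That can happen in thick, dense tissue, but a mouse ovary is only about 2 mm across. Free detergent should diffuse out over roughly a few hours, and you have a thorough initial wash followed by two 24-hour washes in volumes that presumably dwarf the tissue. Bound SDS leaves more slowly, but the remainder in a few milligrams of scaffold will be further diluted by medium and bound by any serum albumin. Deoxycholate can precipitate in acid, but most will be gone before the peracetic acid step, and the final PBS wash should clear both. Toxic carryover is therefore unlikely.

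Leftover ovarian nuclei could also inflate counts unevenly. However, detergent followed by DNase should leave few intact nuclei in tissue this small, and your unseeded scaffolds will reveal any background.

You should expect broadly similar day-14 counts in all three groups, with no consistent penalty for SDS and essentially no cells in the unseeded scaffolds. Only a fraction of the million cells will attach, mostly at and near the surface, so variation between individual ovaries will probably exceed any difference between the protocols.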